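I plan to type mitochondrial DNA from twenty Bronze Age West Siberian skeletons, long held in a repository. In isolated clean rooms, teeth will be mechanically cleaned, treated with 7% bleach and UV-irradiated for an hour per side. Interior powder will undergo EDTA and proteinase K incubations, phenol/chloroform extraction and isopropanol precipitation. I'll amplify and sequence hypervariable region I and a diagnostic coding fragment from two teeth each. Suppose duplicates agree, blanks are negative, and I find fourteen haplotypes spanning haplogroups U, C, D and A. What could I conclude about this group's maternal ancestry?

With remains handled for years, the first comparison to make is between modern and ancient template. As rough figures, a touch can leave thousands to hundreds of thousands of mitochondrial copies, while an aliquot of ancient extract may hold only tens to thousands of amplifiable ones. Handlers could therefore dominate an untreated tooth, and blanks would not reveal it. However, their DNA lies mostly at the surface, where abrasion, bleach and UV should reduce it by orders of magnitude before you sample the interior.

Consider also what contamination would have to do to produce your result. A few handlers would give a few sequences recurring across skeletons, mixed traces and disagreement between teeth. To manufacture fourteen haplotypes, about fourteen people would each have to dominate both teeth of particular skeletons while sparing the others, and happen to carry this Siberian-looking combination of lineages. That is implausible. One or two contaminated individuals remain possible, so compare the sequences with those of staff, but that would hardly erase the overall pattern.

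Damage is the other consideration. When PCR starts from only a handful of molecules, cytosine deamination can create false transitions and inflate the haplotype count. The same error is unlikely to dominate extracts from two separate teeth, though, and the coding fragment checks the haplogroup independently. Fragmentation should mainly cause failed reactions, which overlapping amplicons of roughly 100 to 150 base pairs will limit.

You could reasonably conclude that the sequences are authentic and that this group had diverse, mixed maternal ancestry, combining western Eurasian lineages (U) with eastern Eurasian ones (A, C and D). Fourteen haplotypes among twenty people also means they were not one or two maternal families. The proportions will be approximate, and these data alone will not date the mixing or describe paternal ancestry.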